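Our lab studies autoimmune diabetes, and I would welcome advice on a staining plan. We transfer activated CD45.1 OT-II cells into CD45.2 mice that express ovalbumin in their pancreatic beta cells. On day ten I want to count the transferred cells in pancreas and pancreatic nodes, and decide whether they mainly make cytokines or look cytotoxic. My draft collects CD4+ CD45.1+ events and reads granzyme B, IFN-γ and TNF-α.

Make CD45.1 alone define your donors among live singlets, with its boundary set on matching mice that received no transfer. Avoid CD4 selection during preparation.

In tumours, activated donors can yield many CD4-negative cells within a week. These are richer in granzymes and better at killing, but less often make both cytokines. Your cells also face persistent antigen, so your draft could undercount them and wrongly favour the cytokine interpretation. The evidence comes from a narrow tumour setting, and you will need to check whether pancreas behaves similarly.

Within the donor gate, measure the CD4-negative fraction, f, in each tissue. Use unstimulated aliquots, as restimulation can reduce CD4. Confirm that these events are TCRβ-positive, lack CD8 and non-T lineage markers, and respond to ovalbumin peptide.

Present numbers and function for all donors, followed by each subset. An overall frequency weights the negative subset by f and the positive subset by (1 − f). If f proves negligible, your original gate will give nearly the same answer.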